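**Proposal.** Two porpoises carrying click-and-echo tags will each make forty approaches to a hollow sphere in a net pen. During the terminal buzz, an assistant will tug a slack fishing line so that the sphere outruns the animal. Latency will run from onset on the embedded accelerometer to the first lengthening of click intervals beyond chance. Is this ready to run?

**Review.** The plan treats the first measurable movement as the first perceptible one. When a mechanism has preliminary motion, those moments separate, and the subject looks slow by the difference.

Your tug will begin by tensioning the line and rotating the sphere, with so little effect on the echo that the porpoises probably cannot tell. The accelerometer can thus fire some 100 ms early, enough to roughly double the published latency.

Please amend the timing before you start. Construct an echogram from the animal's tag for each approach, and define zero as the tip of the V where target range turns from falling to rising. Specify brisk pulls, and exclude indistinct turns. Measure the sensor's lead on this rig instead of subtracting a standard amount, and retain the accelerometer as your measure of pull strength.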